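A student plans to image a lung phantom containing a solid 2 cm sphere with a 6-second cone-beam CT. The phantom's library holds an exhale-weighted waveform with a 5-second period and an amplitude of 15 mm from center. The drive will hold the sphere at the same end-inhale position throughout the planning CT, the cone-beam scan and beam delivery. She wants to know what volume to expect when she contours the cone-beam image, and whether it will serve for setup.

**1. When does a fast scan give a misleading target volume?**

The trouble arises when a small target travels far during acquisition and spends little time at one end of its path. In a lung phantom with large, exhale-weighted motion, the contourable envelope on a 6-second scan can collapse to little more than the target itself. That situation calls for a scan of about 60 seconds and a check against 4DCT.

**2. Does that apply to this session?**

It does not. The library waveform would be a concern if it were running, but the drive holds the sphere still. Imaging and delivery use the same position, as in a reproducible breath-hold, so there is no path for the scan to miss. A slower scan would take ten times as long without revealing any extra travel.

**3. What should she expect, and how should she proceed?**

She should expect a round outline of about 4.2 cm³, from V = πd³/6, allowing for ordinary contouring uncertainty. She should take the 6-second scan and use it for setup as usual.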